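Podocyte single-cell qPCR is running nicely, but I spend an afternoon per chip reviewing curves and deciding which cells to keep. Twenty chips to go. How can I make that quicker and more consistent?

Turn your decisions into fixed rules in an R or Python script, and review only the exceptions.

1. Export Ct values, curve quality scores and any melt temperatures, using the same baseline method and per-assay thresholds for every chip.
2. Call reactions automatically. On a Biomark, start with the default quality cutoff of 0.65 and a detection limit around Ct 24. With EvaGreen, also require a melt peak within about 1 degree of the positive control.
3. Check controls first, and exclude empty or multiple captures if you have images.
4. Flag cells whose housekeeping Ct or number of detected genes is more than three median absolute deviations worse than typical. Confirm identity with any of Nphs1, Nphs2, Wt1 or Podxl, since injured podocytes can lose individual markers.
5. Inspect only borderline cells and a random handful of passes, blind to group, and log any overrides.

Tune the rules on two or three chips you have already reviewed, test them on another, then lock them and rerun everything. If one assay generates most of the flags, fix its threshold or drop it throughout. Track exclusions by group too, so you notice if you are selectively losing diseased cells.

Expect about a day of setup, then perhaps 20 to 30 minutes per chip. A spreadsheet template works too if you don't script.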